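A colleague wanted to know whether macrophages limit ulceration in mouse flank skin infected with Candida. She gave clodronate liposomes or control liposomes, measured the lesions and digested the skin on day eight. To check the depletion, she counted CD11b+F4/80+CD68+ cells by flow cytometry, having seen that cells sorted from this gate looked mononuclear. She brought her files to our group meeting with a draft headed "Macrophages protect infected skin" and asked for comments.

Our review was that her panel cannot identify the cells she set out to remove. In inflamed mouse skin, Ly6G+ cells that are probably not monocyte-derived can express F4/80, CD68 and even a Csf1r reporter while looking mononuclear. They can build up after monocytes and can themselves protect tissue. Clodronate does not settle the matter, because it can remove around three quarters or more of local CD11b+ cells. Macrophages might therefore get the credit for another population's work.

We recommended these steps, of which the first matters most.

1. Add Ly6G and Ly6C to the existing stain. Choose clone 1A8 for Ly6G, as RB6-8C5 recognizes both molecules.
2. Remove doublets, which can mimic mixed phenotypes, and keep CD11b+ cells lacking CD19, CD90 and NK1.1.
3. Divide Ly6C+Ly6G− from Ly6C+Ly6G+ cells before assessing F4/80 and CD68 against fluorescence-minus-one controls.
4. Take 100% minus the Ly6G+ percentage as the largest possible monocyte/macrophage share. Some of that remainder may be eosinophils or dendritic cells.
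5. Collect skin early, around day five and in the second week, since the leading population can change.
6. Examine doubtful subsets in CX3CR1 reporter mice, where absent signal argues against monocyte origin. Surface CD115 is a poor substitute because it may be undetectable in these digests.
7. Recount both subsets after clodronate, and compare the lesions with those of anti-Ly6G and isotype-treated groups.

The full overlapping phenotype is known from just one viral skin model, so it may not occur in her fungal lesions. Staining her control animals will tell her. If Ly6G+ cells are rare throughout, this objection falls away. Meanwhile, she should describe the depleted cells as CD11b+F4/80+CD68+ myeloid cells, and name any atypical Ly6G+ subset by its markers alone.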